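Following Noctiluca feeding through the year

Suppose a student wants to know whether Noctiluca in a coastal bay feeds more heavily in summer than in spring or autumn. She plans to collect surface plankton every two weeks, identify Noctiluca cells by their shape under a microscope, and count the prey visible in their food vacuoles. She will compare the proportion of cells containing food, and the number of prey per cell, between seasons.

Seasonal claims about Noctiluca need special care when they come from metatranscriptomes. In North Sea samples, its predicted trophic mode differs for an entire season depending on the database used to bin transcripts into species. Such work calls for a second reference and a comparison with pathway expression before a switch is reported.

This student identifies both the cell and its food by eye. No transcripts are binned and no classifier makes a call, so a sequence database has no way to influence her result. The ordinary counting procedure is appropriate.

1. Collect replicate samples at the same station, depth and time of day, recording the tide and temperature. Consistent timing keeps daily rhythms from being mistaken for seasonal ones.
2. Handle the water gently and examine it promptly. The cells are fragile, and digestion or feeding in a crowded container can alter their contents.
3. Choose intact cells without regard to whether they contain food. Set the number beforehand, for example 50 per replicate.
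4. Focus through each cell and count the prey inside its vacuoles, excluding particles stuck to the surface. Record unrecognisable food separately, using the same rule on every date.
5. Calculate feeding incidence as cells containing food divided by cells examined. Calculate mean prey load as total prey counted divided by cells examined, including empty cells.
6. Summarise each date, then compare seasons with confidence intervals based on variation among dates. Cells from one bottle are not independent samples of a season.

These quantities describe food present at collection. Converting prey load to an ingestion rate would also require a digestion time at the relevant temperature. For the comparison she has planned, the student should go ahead with the counts and report seasonal incidence and prey load directly, without any database comparison.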